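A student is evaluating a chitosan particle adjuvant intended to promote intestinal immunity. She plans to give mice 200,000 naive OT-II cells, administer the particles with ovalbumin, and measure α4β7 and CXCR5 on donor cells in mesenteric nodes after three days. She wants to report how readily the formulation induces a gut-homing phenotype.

1. Would precursor competition make her estimate conservative?

She cannot assume so. With intraperitoneal ovalbumin and poly(I:C), large transfers increase the day 3 α4β7+ fraction.

2. What should she measure?

That pattern is established for one regimen only, so she should test 5,000, 50,000 and 200,000 cells with her particles. On days 3 and 5, she should calculate high-dose minus low-dose nodal percentages, with confidence intervals.

3. Would matching day 5 values, CXCR5 frequencies or relative egress validate her dose?

No. The known α4β7 excess disappears by day 5, and neither other measure detectably tracks dose.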